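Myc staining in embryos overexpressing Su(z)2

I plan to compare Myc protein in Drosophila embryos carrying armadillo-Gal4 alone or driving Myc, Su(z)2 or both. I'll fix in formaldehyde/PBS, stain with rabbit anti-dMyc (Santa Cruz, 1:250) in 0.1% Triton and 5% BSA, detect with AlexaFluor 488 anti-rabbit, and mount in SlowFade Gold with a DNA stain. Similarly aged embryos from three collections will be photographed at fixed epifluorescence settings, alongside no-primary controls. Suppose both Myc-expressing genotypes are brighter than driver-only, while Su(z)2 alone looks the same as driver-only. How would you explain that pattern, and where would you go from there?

Let's begin with what makes an embryo green. We collect light from antibody bound to Myc, antibody bound elsewhere, and autofluorescence, especially from yolk. The no-primary controls account for autofluorescence and secondary antibody sticking, but they don't tell us what the primary recognises.

Could off-target binding produce the whole pattern? If the antibody saw no Myc at all, we would expect four similarly stained genotypes. Instead, brightness rises in exactly the two carrying the Myc transgene, with age and settings matched. To explain that without Myc detection, we would need Myc to induce a cross-reacting protein strongly enough to brighten the embryo. That is much less likely than an anti-Myc antibody detecting extra Myc, so the overexpression serves as a useful positive control.

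Background matters more for the comparison that shows no change. If, for illustration, endogenous Myc supplied only a quarter of the driver-only signal, a 40% increase would brighten the embryo by just 10%, which we could miss by epifluorescence. This limits how small a Su(z)2 effect we can exclude, but leaves the positive result intact.

The likeliest explanation is therefore the straightforward one. Driving Myc raises Myc protein, Su(z)2 alone causes no detectable change at this stage, and Su(z)2 co-expression does not abolish the increase. We can't yet say that the two Myc genotypes have equal levels, so we should next quantify nuclear signal using the DNA stain as a mask, or run a western blot on staged embryos. We should also confirm that Su(z)2 is overexpressed. To ask whether it alters Myc's repression of its own gene, we would measure endogenous and transgenic Myc transcripts separately, since the antibody adds their products together.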